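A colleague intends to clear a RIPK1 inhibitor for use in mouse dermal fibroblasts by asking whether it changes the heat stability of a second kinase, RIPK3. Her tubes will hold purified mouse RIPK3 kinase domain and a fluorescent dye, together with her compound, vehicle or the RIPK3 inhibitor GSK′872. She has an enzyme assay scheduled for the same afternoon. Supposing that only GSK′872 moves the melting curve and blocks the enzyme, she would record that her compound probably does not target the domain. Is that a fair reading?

Yes, it is. An unmoved RIPK3 curve becomes misleading when unstimulated mouse dermal fibroblasts or human U937 cells are heated and their soluble protein is read by western blot. In those cells GSK′872 itself gives no detectable shift, so a test compound's failure to give one says nothing about binding.

Her fibroblasts, however, are only where the compound will be used later. What she will heat is the isolated kinase domain, and that does respond to GSK′872. Her control can therefore show what binding looks like, and she can follow the routine procedure.

First, she should combine 10 µg of the mouse protein with SYPRO Orange in a volume of 25 µl. The dye brightens as the protein unfolds. Her compound goes in as a threefold dilution series beginning at 30 µM, while separate tubes receive vehicle or 30 µM GSK′872.

Second, she should raise the temperature from 25 to 80 °C at 1 °C per minute and compare each melting temperature with the vehicle value. The dilution series lets her see whether any change grows with dose.

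Third, she should run the afternoon's activity measurement. An ADP-Glo assay, which detects the ADP that the kinase makes, works with 10 nM mouse RIPK3 and 10 µM ATP over four hours. Wells containing 1 µM GSK′872 mark full inhibition, and vehicle wells mark uninhibited activity.

If the reference inhibitor is positive in both assays and her compound is negative in both, her proposed sentence is justified. It is also suitably narrow, because it concerns the kinase domain tested outside cells, which is exactly what she will have measured. I would approve the plan as it stands and have her run it on schedule.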